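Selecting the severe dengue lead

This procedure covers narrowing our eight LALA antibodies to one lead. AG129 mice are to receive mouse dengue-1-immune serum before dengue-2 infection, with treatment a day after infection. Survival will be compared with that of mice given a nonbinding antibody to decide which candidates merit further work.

1. Mark failures with the mouse serum as provisional. In this model, some Fc-silenced antibodies that fail against one mouse serum do protect against a human immune serum, so a single survival screen can discard working antibodies.

2. Titrate the mouse serum and two or three human sera, preferably also dengue-1-immune, on K562 cells. This locates each enhancement peak, since equal volumes need not be equal challenges.

3. Test candidates at 1,000 ng/mL at each peak and at threefold higher and lower dilutions. Include a strong antibody and a nonbinder to show what success and failure look like.

4. Read infection at 48 hours. Use less than about half the serum-only level as a working pass, and keep anything that passes where the nonbinder fails. Candidates failing everywhere while the strong antibody passes get low priority only, because the cutoff has not been validated for rejection.

5. Rank on suppression and neutralization together, as suppression has not been shown to rank better.

6. Confirm in mice. Choose the lead from antibodies protecting against both mouse and human serum, and keep split performers as backups.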